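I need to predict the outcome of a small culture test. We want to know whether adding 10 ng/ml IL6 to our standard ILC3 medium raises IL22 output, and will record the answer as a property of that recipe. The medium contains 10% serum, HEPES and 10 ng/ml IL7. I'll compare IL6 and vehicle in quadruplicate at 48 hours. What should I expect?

I'm layering one signal over another, and a standing signal can enlarge the response to a new one without showing up in the controls. IL7 does this for IL6-induced IL22 in one mouse line. That misleads anyone who credits the whole increase to IL6 alone, a claim that would need a washout, arms with and without IL7, and live cell counts.

Am I making that claim? No, my question is what happens in this recipe, and IL7 belongs to the recipe. Any help it gives is part of the effect I want to measure.

A rise is plausible, though I can't borrow its size, or be sure of one, from a different cell type. I'll keep IL7 in every well, subtract vehicle, and record the difference as the response to IL6 in medium containing 10 ng/ml IL7.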